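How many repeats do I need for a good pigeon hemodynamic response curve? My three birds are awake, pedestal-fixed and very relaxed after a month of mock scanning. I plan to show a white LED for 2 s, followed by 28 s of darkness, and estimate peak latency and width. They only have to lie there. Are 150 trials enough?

That should do if they stay awake, but relaxed pigeons doze in darkness. With ethical approval, withhold water overnight, then offer about 0.2 ml for 1 s during every flash, with no response required. Return their water afterward. Drinking hardly moves a rigidly fixed head. Handle reward activity by recording jaw movements and analyzing the primary visual entopallium, since banning rewards invites sleep. Your curve will represent light plus water. The gain has not been quantified, so watch their eyes and compare any fading responses with the drinking record.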